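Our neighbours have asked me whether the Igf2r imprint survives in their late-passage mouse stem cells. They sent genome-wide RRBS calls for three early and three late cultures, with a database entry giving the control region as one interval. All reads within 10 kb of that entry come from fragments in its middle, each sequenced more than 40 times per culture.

I would normally intersect with the database interval and average, which can understate loss if an imprecise boundary excludes covered, imprinted CpGs. That requires reads between intervals or just outside them. This locus has one interval, and every nearby read is already inside it, leaving nothing to merge or extend into.

The entry can stand. I will take the mean of 100 × methylated/total reads over the shared CpGs in each culture, confirm that early passages sit near 50%, and compare the late passages with them.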